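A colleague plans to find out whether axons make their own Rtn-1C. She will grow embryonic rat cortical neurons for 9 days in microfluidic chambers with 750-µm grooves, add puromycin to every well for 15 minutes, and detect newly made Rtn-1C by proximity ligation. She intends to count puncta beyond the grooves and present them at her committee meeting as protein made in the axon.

Her count would leave the protein's origin unresolved. In this system, puromycin given only to cell bodies produces axonal Rtn-1C puncta within 15 minutes, so distance and speed cannot establish local synthesis. She should give 1.8 µM puromycin only to axons for 15 minutes and fix immediately. Axons pretreated with 40 nM emetine for 90 minutes will define background. She should also pulse a sister chamber on the somatic side alone, imaging both compartments throughout. She can claim local synthesis if axon-only labelling exceeds background while cell bodies stay virtually unlabelled.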